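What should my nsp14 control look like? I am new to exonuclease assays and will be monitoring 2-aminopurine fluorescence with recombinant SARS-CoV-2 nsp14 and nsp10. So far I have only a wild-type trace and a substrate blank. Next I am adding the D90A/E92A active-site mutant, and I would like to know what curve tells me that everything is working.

No particular curve is guaranteed, because findings conflict and the reason is unknown. This mutant may give a delayed, slow, nsp10-dependent increase, but it can also be undetectable by FRET or gel. Demanding a flat line could make you reject good protein.

Find out with your own material. Purify the subunits separately, then run each by itself, mutant included, beside the mixtures at equal concentrations. Keep reading long after wild type finishes, with your substrate blank as zero. Signal that needs both proteins favours real catalysis or wild-type carryover, while similar signal from either alone points to RNase contamination.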